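Can an experiment underfeed its subjects by accident? Nematodes are given auxin to trigger destruction of a tagged protein. At high doses from ethanol stocks, their bacterial food grows less well, though whether the solvent or the acid form is responsible is unknown. Effects of a meagre diet may then be attributed to the missing protein.

In lipid tracing, glucose is sometimes lowered so that it will not dilute labelled galactose. Fibroblasts reportedly incorporate much less label as a result, probably because they need glucose for energy and raw materials. Both procedures pursue a narrow aim while cutting into the nutrition on which the measurement rests.

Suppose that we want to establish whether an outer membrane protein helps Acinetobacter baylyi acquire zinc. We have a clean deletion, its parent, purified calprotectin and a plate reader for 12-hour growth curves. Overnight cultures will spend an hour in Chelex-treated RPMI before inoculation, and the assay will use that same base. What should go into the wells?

Here too, a targeted deprivation may reach further than intended, and growth will follow whichever necessity runs out first. Keeping all trace metals scarce resembles lowering glucose, since it seems to sharpen the test. Calprotectin resembles auxin in having a second effect on nutrition, for it binds manganese as well as zinc. However, whereas hungry worms may suggest a false effect, manganese starvation afflicts both strains and can erase a true one.

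The main series should therefore contain 25 µM manganese, final, and no added zinc. Supplement the base with 0.1 mM calcium, 1 mM magnesium and 10 µM iron, and add calprotectin in calcium-containing buffer at 0–400 µg/mL. The highest dose captures only about 17 µM manganese.

Because experience elsewhere is mixed, also run neither metal, 25 µM zinc alone, and both. An uptake mutant should trail its parent with manganese alone and catch up when given zinc.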